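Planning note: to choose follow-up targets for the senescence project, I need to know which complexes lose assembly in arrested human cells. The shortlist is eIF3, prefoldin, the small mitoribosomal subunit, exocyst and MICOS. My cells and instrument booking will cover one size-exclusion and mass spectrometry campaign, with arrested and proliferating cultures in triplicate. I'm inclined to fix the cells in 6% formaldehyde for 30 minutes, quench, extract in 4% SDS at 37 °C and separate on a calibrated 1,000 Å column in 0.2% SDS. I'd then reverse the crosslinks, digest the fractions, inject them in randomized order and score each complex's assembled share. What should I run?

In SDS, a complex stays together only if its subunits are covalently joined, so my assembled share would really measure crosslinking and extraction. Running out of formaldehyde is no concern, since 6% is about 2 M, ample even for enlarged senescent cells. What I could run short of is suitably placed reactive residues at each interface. So would every target still look assembled in my proliferating controls? Any that falls apart there leaves me no loss to detect, and success with one complex cannot vouch for another.

Chemistry alone won't identify the vulnerable one. It has been found experimentally that the small mitoribosomal subunit tends to run as monomers despite heavy fixation, while the other four, including mitochondrial MICOS, generally survive. The evidence is thin and insufficient crosslinking is only the likely cause, so I can't count on more formaldehyde to help.

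With one campaign, I'll run native size exclusion on unfixed cells, extracting cold in 1% digitonin with near-physiological salt and magnesium, and separating in dilute digitonin. The triplicates and randomized injections stay. Since native extraction can also disrupt complexes, I'll first fractionate a spare proliferating aliquot and blot for each target. Any lacking an assembled peak will count as unmeasured, and I'll rank the rest by their loss of co-eluting subunits after arrest.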